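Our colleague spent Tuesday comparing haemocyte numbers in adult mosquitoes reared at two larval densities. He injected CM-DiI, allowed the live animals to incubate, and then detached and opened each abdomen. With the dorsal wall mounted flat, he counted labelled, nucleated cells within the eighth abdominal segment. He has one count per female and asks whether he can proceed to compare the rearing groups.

Review: Yes, these counts are suitable. Dissection causes trouble with CM-DiI when the cells lie in the thorax or first abdominal segment, because torn flight muscle picks up the dye and conceals them. Those regions have to be viewed through the back of an intact mosquito. His counts come from segment eight, at the opposite end of the abdomen, where there is no flight muscle nearby and either preparation gives similar numbers. He should keep his mounts and compare the groups as planned, reporting the result for that segment.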